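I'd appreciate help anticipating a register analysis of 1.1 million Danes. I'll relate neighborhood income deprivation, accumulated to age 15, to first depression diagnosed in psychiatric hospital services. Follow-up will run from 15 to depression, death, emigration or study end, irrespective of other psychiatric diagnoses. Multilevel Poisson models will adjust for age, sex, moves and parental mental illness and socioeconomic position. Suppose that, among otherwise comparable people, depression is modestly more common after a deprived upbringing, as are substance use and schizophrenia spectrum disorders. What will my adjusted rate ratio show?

It helps to follow one person through your registers. She grows up in a deprived neighborhood, and her exposure is fixed at 15, before follow-up begins. At 19 she might receive a substance use diagnosis, and at 24 a depression diagnosis. You count her at 24, which raises the question of whether your estimate merely borrows the deprivation gradient of substance use or schizophrenia.

Her earlier diagnosis does not make her depression unreal, though. If deprivation contributed to substance use and that contributed to depression, the pathway belongs to the overall association you are estimating. To manufacture the result, such cases would have to be largely mislabelled, and be numerous or steeply graded enough to account for the excess. As a rough illustration, if a tenth of cases in the reference group arose this way and were 30% more frequent with deprivation, they would add about 3% to the ratio. That could affect its size, but you have stipulated that depression itself is more common. Censoring her at 19 would answer a different question and selectively remove people at high risk.

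She also has to reach a psychiatric hospital service while depressed. She may instead recover while waiting or be treated entirely by her GP, in which case you never count her. Missing the same fraction everywhere leaves the ratio essentially intact. Erasing the association would require deprived patients to be under-referred by about as much as their excess risk. Some difference is plausible, but with free Danish hospital care and adjustment for parental circumstances, full cancellation is not the likeliest outcome.

I would expect an adjusted rate ratio modestly above one, probably smaller than the crude ratio and fairly precise with 1.1 million people. Keep your follow-up as planned, and describe the result as the association with hospital-diagnosed depression, including depression that follows other disorders.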